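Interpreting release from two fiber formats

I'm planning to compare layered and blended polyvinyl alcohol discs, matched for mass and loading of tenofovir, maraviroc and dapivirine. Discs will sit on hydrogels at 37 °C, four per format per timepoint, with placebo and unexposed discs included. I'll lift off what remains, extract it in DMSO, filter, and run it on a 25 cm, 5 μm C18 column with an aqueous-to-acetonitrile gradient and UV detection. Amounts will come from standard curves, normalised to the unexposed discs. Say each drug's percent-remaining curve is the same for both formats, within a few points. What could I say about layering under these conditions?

My first thought is whether three drugs in one extract could overlap on the column and hide a difference. Tenofovir is very polar and elutes early, maraviroc is a moderately lipophilic base, and dapivirine is strongly hydrophobic. A gradient on a 25 cm C18 column should separate them comfortably, and the standards would show if it didn't. DMSO could distort the early tenofovir peak, but that would be visible in the unexposed discs, and the placebos cover polymer background. I don't see a hidden analytical problem in so simple an extract.

Next I wonder about lifting off wet polyvinyl alcohol, which swells and dissolves. Anything left on the gel counts as released, including soft polymer and undissolved dapivirine. That means I am measuring drug leaving the recoverable disc, which isn't necessarily dissolved drug. To produce a false match, though, recovery errors would have to offset a real layering effect for three very different drugs across the timepoints. That seems unlikely.

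Finally, I consider timing. If both formats were already empty at the first sample, I could only say that both finished within that interval. The curves themselves would show this, and agreement through the falling portion would be a real comparison of rates. Such agreement is also physically reasonable, because layers of the same hydrophilic polymer should wet and merge quickly, leaving little barrier between them.

So I would say that layering made no appreciable difference to the release of tenofovir, maraviroc or dapivirine from these discs on these hydrogels at 37 °C, to within a few percentage points at the times sampled. It neither delayed nor staggered release relative to blending. I would keep that claim to this polymer, geometry and loading, since tissue uptake and layers of different polymers weren't tested.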